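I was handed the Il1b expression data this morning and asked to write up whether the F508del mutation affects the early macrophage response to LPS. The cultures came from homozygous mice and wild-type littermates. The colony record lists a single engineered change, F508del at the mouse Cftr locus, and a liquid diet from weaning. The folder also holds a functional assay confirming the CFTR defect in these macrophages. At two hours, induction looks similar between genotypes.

I would ordinarily compare by genotype, an approach that misleads when a line is also gut-corrected, because its macrophages can express human CFTR from the FABP transgene while still genotyping as mutant. Does that apply here? The record shows F508del alone, with the gut managed by diet, and the defect was confirmed in the cells themselves. There is no transgene to chase. I'll go ahead with one ΔCt per mouse and condition, estimate the genotype difference in induction with its confidence interval, and keep my conclusion to Il1b at two hours.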